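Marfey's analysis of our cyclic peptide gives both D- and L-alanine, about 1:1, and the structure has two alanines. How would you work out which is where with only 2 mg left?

I'd use partial hydrolysis, then run Marfey's on a fragment containing just one alanine. This should take about 300 µg.

1. Heat 50 µg in 3 M HCl at 90 °C, sampling at 15, 45 and 120 minutes for LC-MS.
2. Repeat the best condition on 250 µg and collect fragments whose MS/MS identifies the alanine by its neighbours.
3. Hydrolyse those fully and derivatise with L-FDLA for sensitive LC-MS comparison with standards. One clean fragment assigns both positions, and a second confirms it.

If you have the gene cluster, an epimerisation domain in one alanine module predicts the D position. If no fragment distinguishes them, synthesise both isomers and co-inject with the natural peptide. Record any outstanding NMR spectra before hydrolysing anything.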